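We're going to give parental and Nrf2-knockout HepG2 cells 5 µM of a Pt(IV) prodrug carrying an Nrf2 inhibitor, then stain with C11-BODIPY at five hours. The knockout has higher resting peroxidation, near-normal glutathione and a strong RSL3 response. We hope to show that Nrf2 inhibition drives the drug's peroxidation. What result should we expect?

Your target also regulates the reducing environment on which the prodrug depends. Where a deletion reaches upstream of a drug's activation, the response can vanish whichever payload causes it.

So you may see a rise in parental cells and none in the knockout simply because the knockout frees its payloads too slowly. You would then dismiss platinum wrongly. This may not hold for your compound, as labs report conflicting results, so check.

That pattern alone wouldn't prove your mechanism. Raised resting peroxidation can coexist with slow activation, RSL3 shows only headroom, and normal glutathione doesn't exclude a problem when protein cysteines may be reducing the drug. Add 5 µM free cisplatin, which needs no reduction. Then measure total and DNA-bound platinum in both lines, at five hours and later. Similar totals with a smaller bound fraction in the knockout indicate impaired activation. If both match, a lost response supports Nrf2 dependence.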